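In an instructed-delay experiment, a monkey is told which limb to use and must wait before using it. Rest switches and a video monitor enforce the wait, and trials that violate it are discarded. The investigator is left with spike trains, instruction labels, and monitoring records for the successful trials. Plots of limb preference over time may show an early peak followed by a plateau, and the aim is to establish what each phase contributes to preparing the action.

Neither phase should be interpreted until the monitoring records have been examined. Even a video tolerance of 1–2% admits small movements. If these depend on the instruction, their motor commands and sensory consequences can create a peak resembling a cue response or a decision.

The test is to recover the instruction from the successful trials' motion alone. Express each limb's position and image luminance relative to values before the cue. Train a linear discriminant classifier on cue and delay measurements, score it on held-out trials, and compare the score with those from shuffled labels. Treat every animal separately, because pooling can obscure one individual's habit.

Next, compare the timing of each limb's motion with that animal's neural tuning. A peak confined to animals with informative motion should be described as possibly movement-related, although the association does not prove causation. Tuning that also appears in animals with uninformative motion is better evidence of preparation. Muscle tension without displacement escapes the camera and must be assessed by electromyography.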